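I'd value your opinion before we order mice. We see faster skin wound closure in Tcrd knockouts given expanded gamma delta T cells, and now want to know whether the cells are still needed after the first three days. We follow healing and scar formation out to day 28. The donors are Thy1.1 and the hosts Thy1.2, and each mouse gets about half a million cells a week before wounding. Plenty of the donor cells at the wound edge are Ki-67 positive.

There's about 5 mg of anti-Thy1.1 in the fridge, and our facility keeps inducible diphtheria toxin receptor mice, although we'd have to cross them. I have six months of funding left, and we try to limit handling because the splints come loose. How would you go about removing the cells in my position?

I'd use the anti-Thy1.1. It targets only your graft, and breeding the toxin receptor line, which also needs a Cre driver, would consume most of your six months.

- Check that it is a depleting clone, such as 19E12, and is azide-free and low in endotoxin.
- Give 200 µg i.p. on day 3, then weekly during scheduled splint checks, since proliferating survivors could rebound. Four doses take 0.8 mg per mouse, so your stock covers only six. Order more with the mice.
- Pilot a single dose first, counting cells in wound edge and draining nodes two to three days later and at day 28. Skin clears less readily than blood, but if one dose holds, you can skip the repeats.
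- Detect survivors with TCRδ and CD3, because the injected antibody masks Thy1.1. Any gamma delta cells in these hosts are donor cells.
- Compare day 3 depletion with isotype, depletion before wounding, and antibody-treated hosts without cells. The early depletion group shows whether the antibody can abolish the benefit.

Removal takes a day or more, so interpret the timing accordingly. If skin cells persist, try a higher dose. My fallback would be ready-made Tcrd-GDL donors, if a collaborator can supply them, as their gamma delta cells are toxin-sensitive without crossing.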